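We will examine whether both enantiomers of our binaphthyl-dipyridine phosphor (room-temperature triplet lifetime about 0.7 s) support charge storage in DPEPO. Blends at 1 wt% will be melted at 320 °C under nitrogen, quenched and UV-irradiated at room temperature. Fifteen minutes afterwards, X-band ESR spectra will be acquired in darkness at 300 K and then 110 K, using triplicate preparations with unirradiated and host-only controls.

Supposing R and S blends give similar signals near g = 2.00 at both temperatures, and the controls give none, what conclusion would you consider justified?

Triplets carry unpaired spins, so their survival must be compared with the delay. Fifteen minutes is 900 s, or roughly 1,300 lifetimes, leaving a fraction of about e⁻¹³⁰⁰. For even 1% to survive, the lifetime would need to be around 200 s. Cooling to 110 K may lengthen it, but occurs after the original triplets have gone. Slow charge recombination could regenerate a few, but that would itself require stored charge, and their standing population would be tiny. Organic triplets also generally give broad, zero-field-split spectra.

Neutral radicals from UV damage could also appear near g = 2.00. The blank host-only control excludes appreciable direct damage to the host or tube, while the unirradiated control excludes radicals left by melting. Guest-dependent bond cleavage remains possible, but photoinduced charge separation is the more economical explanation in this blend. Signal loss accompanying thermoluminescence would strengthen the assignment.

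The justified conclusion is that blends made from either enantiomer form photogenerated radicals that persist for at least fifteen minutes at room temperature, supporting comparable charge storage in both. This similarity is expected in an achiral host. The spectra alone do not identify which molecules carry the charges or give a trap depth.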